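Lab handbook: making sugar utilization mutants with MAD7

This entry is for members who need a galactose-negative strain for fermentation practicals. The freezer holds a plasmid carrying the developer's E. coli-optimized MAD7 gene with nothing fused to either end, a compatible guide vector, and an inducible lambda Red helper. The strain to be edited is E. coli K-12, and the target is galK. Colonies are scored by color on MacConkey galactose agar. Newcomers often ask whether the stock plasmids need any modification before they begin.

1. Use the nuclease plasmid as it stands. Localization signals matter when MAD7 must enter a nucleus. In Komagataella phaffii, for example, human-codon MAD7 usually edits poorly with SV40, so the Set7 signal and the coding sequence must be chosen as a pair. E. coli has no nucleus, so that problem cannot arise.
2. Clone two or three galK guides next to TTTV PAMs, using the scaffold designated for E. coli. Guides differ in activity, so one may not be enough.
3. Design a repair template that introduces a stop codon and destroys the target site. E. coli repairs breaks poorly without a template, and an intact site would be cut again.
4. Induce lambda Red, then introduce the guide plasmid and template together. Recombination allows edited cells to survive cutting.
5. Include a nontargeting guide, because this separates killing by the nuclease from poor transformation.
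6. Restreak pale colonies and sequence galK, since color alone does not identify the mutation. Cure the plasmids before storing the strain.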